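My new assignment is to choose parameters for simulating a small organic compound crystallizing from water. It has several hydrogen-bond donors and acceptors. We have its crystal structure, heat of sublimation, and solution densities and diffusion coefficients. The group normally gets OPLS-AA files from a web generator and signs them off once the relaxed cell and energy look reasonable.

A generator that calculates fresh charges is effectively handing me a new force field, whatever the label says. With urea, LigParGen's stronger charges seem to destroy the lattice altogether, leaving a dense amorphous solid that our usual sign-off could miss. The evidence is limited to that compound, and LigParGen works for others, so I need to find out about mine.

I'll compare donor and acceptor charges against tabulated OPLS-AA and carry both models forward. The deciding run uses a periodic block about five cells on a side, held at ambient temperature and pressure for 10 ns minimum, with each axis free to adjust. If order disappears, the model fails, whether the molecules are stuck in a glass or moving in a melt. Energies count only after that inspection. Another starting polymorph and hotter runs will probe trapping.

Survivors go into one water model, from dilute to supersaturated. I'll check density, radial distribution functions and diffusion, taken as one-sixth of the mean-square displacement slope. Dense, sluggish solutions would suggest overbinding. My choice must pass in both phases.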